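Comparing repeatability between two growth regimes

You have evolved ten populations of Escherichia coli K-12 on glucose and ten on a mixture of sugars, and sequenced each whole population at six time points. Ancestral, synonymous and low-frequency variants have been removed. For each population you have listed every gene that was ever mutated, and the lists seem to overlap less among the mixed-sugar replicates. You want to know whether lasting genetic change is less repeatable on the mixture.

A list pooled over time contains both mutations that lasted and transients, which were detected in only one sample. Transients may be short-lived variants or calling errors. In the Jaccard index, J = |A∩B| / |A∪B|, those private to one population enlarge the union and add nothing to the intersection. If they double the union, they halve J. The regime with more transients can therefore look less parallel even when its lasting changes are equally repeatable.

Your frequency cutoff misses anything that briefly exceeds it. Subtracting chance overlap will not help either, because that overlap is tiny for short lists drawn from thousands of genes. Run the comparison with and without transients.

1. Return to the filtered variant table and count the time points at which each mutation appears in each population. Count before grouping by gene, or separate transients in one gene will look persistent.
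2. Make two gene sets per population, one from all mutations and one from those detected at least twice. Fixation is not required.
3. Count each population's transient-only genes, and plot the counts against regime, depth and sequencing batch.
4. For each version, calculate mean pairwise J within each regime and take the difference. Test it by permuting regime labels among whole populations, since pairs sharing a population are not independent.
5. Check whether the answer changes when you restore high-frequency mutations first seen in the last sample, which had no chance to recur.
6. Report both versions, resting claims about lasting change on the persistent sets.

If the gap shrinks towards zero and the mixed-sugar populations have more transient-only genes, transients probably explain it. If it survives, they are not the sole cause. Evidence on the usual size of this effect is thin, so compare your own effect sizes, and do not read a nonsignificant test as equality. Sparse sampling can make the filter discard real adaptation, while hitchhikers and recurring mapping errors can pass it.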